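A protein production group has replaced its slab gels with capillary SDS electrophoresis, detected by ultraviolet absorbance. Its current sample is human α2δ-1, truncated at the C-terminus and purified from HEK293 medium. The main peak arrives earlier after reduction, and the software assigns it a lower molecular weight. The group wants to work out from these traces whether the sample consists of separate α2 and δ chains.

These traces arise as SDS-coated molecules move through a sieving polymer. Arrival time depends on charge and shape as well as chain length, and the software converts it to mass by assuming that the sample behaves like the standards.

Reduction can therefore move a peak by releasing a chain or by changing how the same chain travels. Opening disulphides usually slows a single chain, but this is not dependable. On slab gels, soluble truncated α2δ-1 appears about 20 kDa smaller after reduction despite being mostly uncleaved, for reasons still unknown. The shift may differ in a capillary, but that instrument also measures only mobility.

To separate the explanations, let A be the mass of α2 and D the mass of δ, each including glycans. Unreduced protein weighs essentially A + D whether cut or not. Once reduced, uncleaved protein still weighs A + D and carries its C-terminus, whereas the large chain of cleaved protein weighs A and lacks it. The procedure follows from this difference.

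1. Estimate D from the construct. For truncated δ, expect about 11 kDa plus glycans.
2. Run reduced and unreduced aliquots on a slab gel and blot for δ. Signal in the reduced main band indicates a continuous chain. An N-terminal tag is uninformative.
3. Retain small products. Free tagged δ runs near 25 kDa, and a faint small band beside a strong large one suggests minor cleavage.
4. Incubate another aliquot with 10 mM DTT overnight at 4 °C, alongside an untreated control. Desalt both and run linear-mode MALDI-TOF in sinapinic acid.
5. Subtract the reduced mass from the unreduced mass. A difference near zero supports one chain, and one near D supports two.
6. If blot and mass disagree, repeat under denaturing conditions, since surviving disulphides can conceal a cut.

Neither test precisely quantifies cleavage. Pending both, report the apparent sizes and call the sample probably mostly uncleaved.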